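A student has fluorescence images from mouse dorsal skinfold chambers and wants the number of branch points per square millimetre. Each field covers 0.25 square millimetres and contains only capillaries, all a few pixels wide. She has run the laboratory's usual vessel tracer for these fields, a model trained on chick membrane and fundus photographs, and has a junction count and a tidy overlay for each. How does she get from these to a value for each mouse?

A tracer reduces vessels to centerlines and counts where they meet, so reported junctions equal true forks plus false markers minus misses. A very thick vessel can be traced as a mesh, adding many false markers but little length. That requires a lumen wide enough to hold several tracks, and these fields contain only narrow capillaries.

She can therefore proceed normally, with her routine overlay check. Since n fields cover 0.25n square millimetres, density equals the summed junction count divided by 0.25n. She should calculate this once per mouse.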